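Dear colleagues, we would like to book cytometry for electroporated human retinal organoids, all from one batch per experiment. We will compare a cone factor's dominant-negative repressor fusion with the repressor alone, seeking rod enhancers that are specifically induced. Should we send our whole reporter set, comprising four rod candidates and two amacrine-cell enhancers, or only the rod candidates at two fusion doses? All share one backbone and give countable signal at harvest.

Batch variation is what most organoid users fear, but each of your comparisons stays within a batch.

The more important point is that you want to attribute a particular change to a treatment that could affect the cells generally. A general effect can carry many readouts along with it. It may also grow with dose, so dose dependence would not distinguish it from a selective one.

In chick retina, an Onecut1 repressor fusion can raise unrelated enhancers roughly two- to fourfold over the repressor alone, possibly because differentiation increases or activation is nonspecific. We cannot assume the same effect or size in organoids. If it occurs, though, all four rod candidates could rise at both doses and be wrongly reported as specific.

Please send the whole set, since the amacrine enhancers can test this suspicion. First make sure that your factor does not specifically control them or amacrine development. An enhancerless vector is no substitute, because it can stay dark while working enhancers rise. Electroporate all six reporters with each effector and a constitutive marker, in about four biological replicates, and repeat the experiment independently. We will calculate each fold change among marked cells and compare the candidates with the amacrine references. Call a candidate specifically induced only when it rises significantly and clearly outstrips those references in both experiments.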